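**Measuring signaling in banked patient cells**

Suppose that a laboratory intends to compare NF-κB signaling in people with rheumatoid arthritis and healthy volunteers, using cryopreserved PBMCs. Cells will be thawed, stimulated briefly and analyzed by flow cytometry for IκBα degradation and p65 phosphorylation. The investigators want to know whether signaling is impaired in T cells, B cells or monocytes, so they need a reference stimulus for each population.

A reference stimulus must be matched to the lineage. In cultured PBMCs from healthy donors, a 30-minute exposure to 50 nM PMA activates NF-κB throughout the T and B cell populations, with no requirement for ionomycin. Monocytes do not respond robustly to that treatment. Using PMA as a universal reference thus risks mistaking normal monocyte behavior for a disease defect. Ultrapure LPS has the complementary profile at 30 minutes, activating monocytes strongly while leaving T and B cells at baseline.

Because freezing or disease could alter these responses, begin with spare vials from a patient and a volunteer.

1. Prepare 200 μL aliquots with vehicle, 50 nM PMA, 100 ng/mL ultrapure LPS, or PMA plus ionomycin.
2. Incubate for 30 minutes at 37°C, then fix, permeabilize and stain.
3. Verify against lineage-matched vehicle controls that PMA alone shifts essentially every T and B cell and that LPS shifts monocytes.
4. Compare gate counts to detect monocyte loss.

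Once the pattern is confirmed, adopt PMA alone as the T and B cell reference and LPS as the monocyte reference.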